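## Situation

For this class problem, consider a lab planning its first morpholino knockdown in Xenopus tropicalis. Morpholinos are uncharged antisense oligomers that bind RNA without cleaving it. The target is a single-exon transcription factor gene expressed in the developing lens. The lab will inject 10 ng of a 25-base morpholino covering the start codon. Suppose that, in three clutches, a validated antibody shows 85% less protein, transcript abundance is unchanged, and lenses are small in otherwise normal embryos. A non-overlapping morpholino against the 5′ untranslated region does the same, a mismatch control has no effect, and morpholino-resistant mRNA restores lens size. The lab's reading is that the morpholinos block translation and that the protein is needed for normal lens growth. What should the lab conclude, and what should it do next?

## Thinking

The lab's reading depends most on the small lenses being caused by loss of the target protein, as opposed to some other effect of the injected oligomers. The strongest alternative is that morpholinos provoke a stress response or bind unintended RNAs, slowing growth in a sensitive tissue while lowering the target protein incidentally.

General toxicity fits poorly, because the embryos are otherwise normal and the mismatch control does nothing. That control cannot exclude binding to a particular unintended transcript, but a second, non-overlapping morpholino would then need its own accidental target with the same lens effect. The resistant mRNA would also have to compensate for that unrelated defect, perhaps by driving lens overgrowth. Each step is conceivable, but together they require several coincidences, whereas loss of one protein explains everything. Agreement across three clutches also makes a peculiar batch of eggs unlikely.

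The unchanged transcript level raises no difficulty. Morpholinos do not cleave RNA, and those bound at the start codon or in the 5′ untranslated region obstruct ribosome scanning or initiation. Less protein from the same amount of message is the expected outcome. A single-exon gene offers no splicing explanation, and no splice-blocking morpholino could be designed as a further check.

Could the protein fall merely because there is less lens tissue to make it? Loss of expressing cells should lower the transcript as well, which has not happened. The antibody is validated, so a misleading signal is also improbable.

The remaining 15% of protein means that complete loss might produce a more severe defect, and small size alone does not distinguish fewer founding cells from reduced proliferation or survival. Neither point undermines the modest claim that normal lens growth needs the protein. A mutant would address the null phenotype, but is not a prerequisite for that claim.

The lab can conclude with high confidence that the morpholinos block translation and that the protein is required for a lens of normal size. It should report the result and proceed to studying how the lens defect arises, with no additional validation.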